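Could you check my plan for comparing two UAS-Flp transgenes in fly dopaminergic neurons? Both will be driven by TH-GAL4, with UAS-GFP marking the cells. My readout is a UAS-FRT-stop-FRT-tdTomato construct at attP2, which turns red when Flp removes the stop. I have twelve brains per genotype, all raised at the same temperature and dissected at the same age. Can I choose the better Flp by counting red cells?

Yes, count them as planned. For each brain, divide the double-positive cells by the GFP-positive cells, then compare the two genotypes with brains as your replicates.

Red counts can mislead when a UAS reporter lies within an endogenous gene that the target cell keeps silent, since it may stay dark despite GAL4 and Flp. Your reporter is at attP2, a well-characterised permissive landing site, so you need no survey of host-gene expression or extra broad-driver cross. Choose the Flp that consistently labels the larger fraction.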